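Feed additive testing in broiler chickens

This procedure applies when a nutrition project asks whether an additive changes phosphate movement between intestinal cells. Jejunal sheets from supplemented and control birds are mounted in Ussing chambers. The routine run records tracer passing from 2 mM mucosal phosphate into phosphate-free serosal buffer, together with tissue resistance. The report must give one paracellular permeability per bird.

1. Mount neighboring sheets in pairs at zero voltage, so that diffusion has no preferred direction.

2. Measure routine absorption, Jab, in one sheet. In its partner, swap both the phosphate gradient and the tracer to measure Jba. This is the essential step, because even a few saturated carriers may move more phosphate than diffusion does at 2 mM.

3. Calculate Jab/Jba with a confidence interval for each diet. Only a ratio convincingly near one supports calling absorption passive.

4. Report P ≈ Jba/C, where C is the donor concentration, and list Jab − Jba as estimated active flux. Otherwise, an additive that stimulates carriers will appear to loosen junctions.

5. For a mainly passive assay, use at least nine times Vmax/P, taking Vmax from the difference at saturation. This holds the active share to about 10% or less. Use pH 6 Ringer to limit precipitation, and recheck symmetry, since the supporting evidence is sparse and comes from mice.

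6. Reject sheets with damaged edges. Leaks inflate Jba, as does any secretion through cells.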